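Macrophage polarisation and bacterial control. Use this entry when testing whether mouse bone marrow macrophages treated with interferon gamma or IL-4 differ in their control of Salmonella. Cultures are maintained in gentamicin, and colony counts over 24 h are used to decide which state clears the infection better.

1. Wash, then incubate without antibiotic for two hours. Some adherent-invasive E. coli exit THP-1 cultures' dying cells alive despite normal bulk viability, so check whether gentamicin conceals exit here.
2. Plate both medium and lysate, because lysates omit escaped bacteria.
3. Watch each strain in macrophage-free medium by microscopy, since optical density overlooks early divisions. Shorten the incubation if it divides.
4. Inspect the monolayer, because macrophage loss also lowers counts.
5. Rank the polarisation states by lysate counts when monolayers are intact and the medium's share is similarly small in both.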